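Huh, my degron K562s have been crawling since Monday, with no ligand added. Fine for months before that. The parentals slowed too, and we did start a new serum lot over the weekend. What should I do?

The new serum is the likeliest cause. The timing fits, and the parentals slowing too points away from the degron.

1. Compare sera side by side. Spin down both lines and seed at 200,000 viable cells per mL in the same basal medium with either the new lot or the old one (or a neighbour's proven serum). Count daily with trypan blue for three or four days. Healthy K562s double roughly every 24 hours, though recovery may take a passage.
2. Run a mycoplasma test today, since an infection could also slow both lines. If it's positive, discard them and thaw clean stocks.
3. If both sera give poor growth, make medium from a fresh bottle, checking that glutamine is included, as something may have been missed in the weekend's batch. Check the incubator's temperature, CO2 and water tray too.
4. If they still haven't recovered after a week in good medium, thaw fresh vials. Cultures that overgrew well past a million per mL can also lag for several days.

If only the new lot gives slow growth, send the supplier your counts and ask for a replacement, then test samples before reserving a large batch. Hold off on degron experiments and freezing stocks until the doubling time is back to normal, since slow growth will muddy any depletion phenotype.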